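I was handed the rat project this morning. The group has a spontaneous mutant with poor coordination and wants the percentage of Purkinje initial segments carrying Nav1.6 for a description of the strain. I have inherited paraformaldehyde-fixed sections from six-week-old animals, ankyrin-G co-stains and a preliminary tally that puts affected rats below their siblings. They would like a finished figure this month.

My first thought was to count more fields, but that would only make any staining bias more precise. In mice, an apparent Nav1.6 deficit in paraformaldehyde tissue can disappear with glyoxal and a stronger antibody, since missed segments needn't be evenly shared between genotypes. I can't write even "lower levels" until I've restained.

I'll request new rats for PBS perfusion, then 3% glyoxal with 0.75% acetic acid and 20% ethanol at pH 5.0, postfixing overnight. I shouldn't assume a mouse protocol transfers, so I'll screen antibodies and dilutions on unaffected siblings, aiming for nearly universal labelling.

I also need a clearer way to find the segments, as the granule layer is packed with ankyrin-G. Kv1.2 should outline the pinceau around each one. Provided both groups have pinceaux, each rat's score will be the percentage of these sites with a Nav1.6-positive segment.

It's unclear how much the fixative alone matters, so I'll try the chosen antibody and Kv1.2 on paraformaldehyde tissue too. Even if the gap closes, I'd want recordings before calling sodium current normal.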